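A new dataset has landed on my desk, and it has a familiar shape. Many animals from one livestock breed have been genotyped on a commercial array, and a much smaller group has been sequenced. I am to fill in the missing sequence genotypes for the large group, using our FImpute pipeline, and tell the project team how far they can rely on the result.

These two datasets arise differently. Array designers choose sites that assay cleanly, so they tend to skip duplicated or highly variable DNA. Sequencing reports whatever differs after alignment, so those same places can overflow with calls. I could therefore have the most to predict exactly where I have the least information. If I simply load every passing variant, one such place might bring down a chromosome's run.

My first task is thus a table of array and sequence counts for each megabase. Lacking a tested threshold, I'll highlight marker shortages and variant surpluses against the chromosome's median. Highlighted regions stay unless FImpute aborts. In that case I'll strip the worst from the map and both genotype sets, rebuild the indices, and try again.

For reliability, a chromosome average would tell the team little, because a few bad megabases barely move it. I'll run five-fold cross-validation, removing each fold from the reference and hiding its non-array genotypes. The team will get correlations per window, a caution on those below roughly 0.7, and a list of intervals left untested.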